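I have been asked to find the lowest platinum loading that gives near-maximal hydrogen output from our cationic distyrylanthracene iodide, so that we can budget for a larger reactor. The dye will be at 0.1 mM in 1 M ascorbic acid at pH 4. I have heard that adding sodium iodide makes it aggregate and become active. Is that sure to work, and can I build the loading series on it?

Yes. For this dye in this medium, 25 mM NaI produces aggregates, and they make hydrogen with platinum. Without it, the dye stays in solution and hydrogen is undetectable. I would be trying to locate an optimum on a flat line, because the concentrated donor will not do the assembling for me.

Every vial therefore gets 25 µL of 1 M NaI per mL of final mixture. I will mix each quickly and in the same way, then look for the bright glow under UV. I will not anneal, as a 95 °C treatment and overnight cooling would sacrifice around 90% of the output. Then I will purge with nitrogen and stir under white light at 100 mW/cm².

What I cannot assume is that 25 mM is the ideal dose, or that iodide leaves platinum wholly unaffected. I can probe that afterwards by varying iodide at my chosen loading.

I will start with 2, 4, 8, 16 and 32 µM platinum as 3 nm particles, all at 25 mM NaI, and budget from that curve.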